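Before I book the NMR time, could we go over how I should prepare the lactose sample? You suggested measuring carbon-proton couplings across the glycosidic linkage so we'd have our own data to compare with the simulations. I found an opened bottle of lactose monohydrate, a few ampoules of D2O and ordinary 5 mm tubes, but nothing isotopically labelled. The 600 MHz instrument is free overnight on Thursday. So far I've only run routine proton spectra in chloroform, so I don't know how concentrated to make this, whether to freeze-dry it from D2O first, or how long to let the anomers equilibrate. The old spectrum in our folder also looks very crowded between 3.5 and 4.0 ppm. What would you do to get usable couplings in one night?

I'd dissolve 60 to 70 mg in 0.6 mL of D2O (about 0.3 M) and run a J-HMBC. Natural abundance is enough, and your opened bottle is fine.

- Warm to about 40 °C to dissolve it, cool, and filter into an ordinary tube.
- Prepare it by Wednesday, so the anomers have a day to reach roughly 40:60 alpha to beta.
- Skip freeze-drying if you like. One cycle shrinks the HDO peak, but gradient selection handles it.

At 298 K, tune both channels, calibrate the proton pulse, and record a proton spectrum and HSQC for assignments. For the J-HMBC, 512 increments with 32 scans at about 2 s each take nine to ten hours. Cover roughly 55 to 110 ppm in carbon with a scaling factor near 20, and divide the splittings by that factor.

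Expect couplings around 4 to 5 Hz. Galactose H1 (4.45 ppm) to glucose C4 (about 79 ppm) is the easy one. Glucose H4 lies in the crowded region, but its correlation to galactose C1 (about 104 ppm) helps separate it. Strong proton coupling can still bias that value, so allow at least 0.5 Hz uncertainty.

Ask the facility manager for a short trial beforehand, with IPAP-HSQMBC as the fallback if sensitivity is poor.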